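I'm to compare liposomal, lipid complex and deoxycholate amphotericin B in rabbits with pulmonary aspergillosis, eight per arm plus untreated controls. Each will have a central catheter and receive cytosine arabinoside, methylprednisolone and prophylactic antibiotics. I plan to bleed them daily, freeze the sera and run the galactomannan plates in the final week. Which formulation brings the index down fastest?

Nobody would see a baseline until the final week. Some rabbits prepared this way exceed an index of 3 before inoculation and stay flat, leaving no decline to interpret. The evidence is anecdotal, but I could lose up to about a third of my responses. These are probably false positives. Since their origin is unknown, I'll test both on arrival and after preparation. If I catch one too late, I'll drop its galactomannan values and keep its pharmacokinetics. Only rabbits whose baseline I have read as negative will be inoculated.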